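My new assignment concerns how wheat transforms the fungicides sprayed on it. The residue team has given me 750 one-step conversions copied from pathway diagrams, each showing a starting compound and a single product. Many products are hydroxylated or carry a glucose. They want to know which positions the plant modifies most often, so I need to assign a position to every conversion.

The diagrams never show where the oxygen or glucose came from, and that decides my software. Simply taking RXNMapper's changed bonds could credit wheat with attacking untouched positions, probably because it recycles existing atoms into added groups. Against maximum common substructure (MCS) matching, I would budget for almost a fifth of all records losing their exact label. LocalMapper should be roughly level with MCS.

I will therefore standardise charges and tautomers, align by MCS, and sort by size and containment. Additions get the atom that gains a neighbour. Losses get the departing carbon, or the atom left behind when a heteroatom leaves, while ester hydrolyses get the carbonyl carbon. I will examine glutathione adducts and complex changes individually, then include symmetric positions.

I cannot assume that this thinly tested ranking holds for crop residues. Before counting positions, I will annotate 140 random conversions myself and compare the tools on exact, partial and neighbour-only agreement. Wherever agreement is partial, I will look for a fungicide oxygen reassigned to the new group.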